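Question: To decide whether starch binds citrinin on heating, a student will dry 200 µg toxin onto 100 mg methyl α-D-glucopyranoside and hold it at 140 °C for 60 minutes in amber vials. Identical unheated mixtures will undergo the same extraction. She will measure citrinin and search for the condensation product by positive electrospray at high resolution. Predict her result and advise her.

Model answer: Ordinary extraction losses might seem the main threat, but the unheated mixtures account for them.

More important, the material named in her conclusion is never in her vials. An analogue reproduces selected features of a structure, and may not reproduce its reactions. Whether it does has to be learned for each reaction partner.

Methyl glucoside serves for some other mycotoxins, but the limited evidence on citrinin predicts a clear fall in toxin with traces of conjugate at best. Why is unknown. She might read the fall as extensive binding, or the missing product as proof of none, and neither would follow.

She should put 100 mg soluble starch in its place, heat as planned, and release small fragments with 100 µL heat-stable α-amylase in 2 mL water at 95 °C for 30 minutes. Starch alone and citrinin alone should be treated likewise. Her mass calculation must also change, since simple condensation gives an ester that is hardly visible. Removing CO₂ as well as water gives m/z 369.154 for one glucose and 531.207 for two, and a fragment at 207.102 would support their origin in citrinin.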